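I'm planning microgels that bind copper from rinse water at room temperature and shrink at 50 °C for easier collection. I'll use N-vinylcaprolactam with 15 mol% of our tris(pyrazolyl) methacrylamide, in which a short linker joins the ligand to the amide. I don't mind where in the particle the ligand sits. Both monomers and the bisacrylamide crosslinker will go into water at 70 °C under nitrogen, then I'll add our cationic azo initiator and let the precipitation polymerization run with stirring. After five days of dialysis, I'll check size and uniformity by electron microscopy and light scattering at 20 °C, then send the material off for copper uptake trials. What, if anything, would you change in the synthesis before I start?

The basic recipe suits N-vinylcaprolactam. At 70 °C the growing chains collapse and nucleate particles, and the cationic initiator supplies stabilizing charge without the acidification from persulfate that encourages monomer hydrolysis. The pyrazoles should tolerate radical polymerization with no copper present. Five days of dialysis is reasonable, and although the ligand may lower the transition temperature, collapse at 50 °C should remain available.

What concerns me is putting both monomers in together. A methacrylamide is conjugated, whereas N-vinylcaprolactam is not, and growing radicals of either kind should prefer adding the methacrylamide. I would expect the earliest chains to be much richer in ligand than your feed, with the bisacrylamide also consumed early.

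If that merely produced a ligand-rich core, it would not matter to you. But those early chains also determine how particles nucleate. At 15 mol%, this bulky monomer is a substantial fraction of the total mass, and chains rich in it are likely to be poorly hydrated and sticky. They could precipitate and clump before enough vinylcaprolactam has reacted to form a proper microgel around them. The remaining monomer could then form separate, weakly crosslinked particles or free chains. The risk is a mixture in which the material that binds copper is not the material that shrinks well. Dialysis would not separate those populations, and your microscopy would reveal them only after the wait.

I would therefore run it as a semi-batch polymerization at the same overall composition. Start with the vinylcaprolactam and part of the crosslinker, initiate, and at the first faint turbidity begin feeding a degassed solution of the ligand monomer and remaining crosslinker over roughly half an hour. That keeps the ligand concentration low while plenty of vinylcaprolactam remains. As one check, measure the crude product by light scattering at 20 and 50 °C before dialysis, looking for a single population that shrinks reversibly. I am confident about the reactivity mismatch and moderately confident that feeding will improve uniformity, though the timing is an estimate.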